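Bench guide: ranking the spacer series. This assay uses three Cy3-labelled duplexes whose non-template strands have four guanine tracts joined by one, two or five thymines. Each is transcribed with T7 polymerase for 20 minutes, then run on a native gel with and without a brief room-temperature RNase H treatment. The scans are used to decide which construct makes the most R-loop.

Scoring only digestible signal could wrongly rank the one-thymine construct last, because short-looped G-quadruplexes can help R-loops survive RNase H.

1. Substitute ITP plus GMP for GTP. Hybrids weaken, so both shifted bands should disappear.
2. Substitute 7-deaza-GTP plus GMP. Only the slower band, whose quadruplex includes RNA, should disappear.
3. Run prefolded, untranscribed DNA to exclude quadruplex-only bands.
4. Divide both verified bands' combined signal by total DNA in the undigested lane, so resistant R-loops count.
5. Check digestion time courses at 25 and 37 °C, because protection differs between labs.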